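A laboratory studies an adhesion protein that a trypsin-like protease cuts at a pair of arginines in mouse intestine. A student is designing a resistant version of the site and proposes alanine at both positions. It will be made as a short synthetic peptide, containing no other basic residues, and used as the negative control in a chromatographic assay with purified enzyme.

**1. When can this double change mislead?**

In a knock-in animal, it can cause null-like disease despite normal protein expression. There, one starts with glutamine at the mapped arginine and compares against substrate and protease knockouts.

**2. Is that danger present here?**

No. A peptide in a tube has no biological function to preserve, and leaving either arginine could permit cutting.

**3. What should the student do?**

The student should replace both, incubate the original and control peptides with enzyme under identical conditions, and confirm that only the original yields fragments.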